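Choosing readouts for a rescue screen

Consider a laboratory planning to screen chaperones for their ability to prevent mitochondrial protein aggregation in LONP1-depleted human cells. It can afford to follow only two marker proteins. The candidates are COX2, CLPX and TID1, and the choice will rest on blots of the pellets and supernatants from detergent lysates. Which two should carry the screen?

A marker chosen from gentle extracts alone could commit the screen to something other than strong insolubility. All three candidates pellet from such extracts of these cells, but sonication diminishes the COX2 pellet, while CLPX and TID1 resist it.

Qualify markers by sonicating lysates in their detergent before centrifugation, with eight 5-second pulses on ice. Compute the pellet's share of the combined pellet and supernatant signal, and accept only proteins whose share still exceeds that in undepleted cells. Build the screen on CLPX and TID1, and sonicate every screening sample the same way.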